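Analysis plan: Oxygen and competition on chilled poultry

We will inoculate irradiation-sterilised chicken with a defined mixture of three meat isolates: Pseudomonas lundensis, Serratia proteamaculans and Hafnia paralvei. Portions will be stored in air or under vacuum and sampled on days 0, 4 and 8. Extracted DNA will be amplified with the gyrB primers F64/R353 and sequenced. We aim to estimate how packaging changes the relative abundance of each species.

Reads in this assay arise wherever the degenerate primers find a close enough match in the template DNA. In Firmicutes, that includes both gyrB and its paralogue parE, and the latter is the main product for several meat taxa. A gyrB-only analysis of naturally contaminated chicken would therefore remove most reads from some species and none from others, and such samples would call for assignment against both genes.

Our meat is sterilised, and the three organisms added to it are all Proteobacteria. With F64/R353 they yield gyrB alone, so adding parE counts would leave every estimate unchanged.

We will apply the usual quality and chimera filters and assign reads to the gyrB sequences of the three isolates. Relative abundance will be the reads assigned to a species divided by all assigned reads in that sample. Day 0 portions will be compared with the known inoculum as a routine check on extraction and amplification. The comparison of air and vacuum storage will use these gyrB-only proportions.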